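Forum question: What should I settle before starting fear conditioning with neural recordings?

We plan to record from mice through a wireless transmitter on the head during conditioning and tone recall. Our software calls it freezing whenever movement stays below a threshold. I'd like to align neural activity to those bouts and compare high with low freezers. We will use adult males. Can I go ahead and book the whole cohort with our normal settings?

Best answer: A freezing score arises when the video changes very little for long enough, whatever the reason the mouse is still. A mouse hindered by a transmitter moves laboriously and stops with its nose down or head tilted, leaning the device on the floor or wall. Rest and freezing then look alike, and the software counts both. I doubt a human scorer would do much better.

Adult male C57BL/6N mice do this with the W2100 system, so using males is no guarantee. Mice without the transmitter remain scorable, even with bilateral infusion cannulas. My own view is that the device is too much to hold up, though I wouldn't dismiss their being unused to it. Your hardware and strain might be fine, so find out first:

1. Take three or four implanted mice that have not been conditioned.
2. Film each from the side in the test chamber for one full session with the transmitter and one without. Counterbalance which comes first.
3. Compare time immobile and time with the head propped, and watch for labored movement.
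4. If head carriage is normal and mobility is about the same, keep your usual scoring.
5. If the device produces propping or more immobility, try lighter hardware or a support such as a counterbalanced tether. Either could fail, so repeat the filming afterward.
6. If the ambiguous postures remain, report no freezing from equipped mice. Put a separate cohort through the same protocol without the device for behavior, and compare tone activity with baseline in the recorded animals.

That last route gives usable results on both sides, but it doesn't show that the cohorts learned equally. It also costs you both analyses you wanted, bout alignment and sorting into high and low freezers. So book the small pilot now, and hold the main cohort until you have watched the films.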